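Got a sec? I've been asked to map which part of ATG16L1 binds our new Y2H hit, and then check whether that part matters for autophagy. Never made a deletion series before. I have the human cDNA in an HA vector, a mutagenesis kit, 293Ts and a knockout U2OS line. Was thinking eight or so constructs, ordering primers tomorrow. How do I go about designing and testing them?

Cut at domain boundaries, checked against AlphaFold, and keep the WD40 propeller whole, because deleting even one repeat can disable the entire protein, including FIP200 binding elsewhere.

1. Using 607-residue numbering, make full length, 1 to 319, 320 to 607 and 80 to 319. Add deletions of roughly 1 to 79 (ATG5 binding), 80 to 205 (coiled coil), 206 to 250 (WIPI2 and FIP200 binding) and 251 to 319 (linker).
2. Design outward-facing primers flanking each deletion, if your kit supports them, and sequence every insert.
3. Co-IP in 293Ts with input and empty-vector controls. Confirm in the knockout, since endogenous ATG16L1 can bridge coiled-coil constructs.
4. Rescue U2OS stably at near-endogenous levels, then blot LC3 and p62 after 0, 1, 3, 6 and 12 hours in EBSS, with and without 100 nM bafilomycin.

Deleting known partner sites impairs autophagy regardless of your hit, so follow up with point mutants. Removing the whole WD40 domain can delay autophagy by hours and lower basal turnover. These WD40 effects vary between systems, so check against full length in both fed and starved cells. If binding maps there, test monensin-induced lipidation too.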